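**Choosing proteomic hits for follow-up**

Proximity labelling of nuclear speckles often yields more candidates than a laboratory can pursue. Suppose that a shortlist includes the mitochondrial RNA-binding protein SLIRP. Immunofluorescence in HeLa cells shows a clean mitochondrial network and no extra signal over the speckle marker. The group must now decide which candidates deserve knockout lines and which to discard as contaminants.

Discarding SLIRP assumes that its antibody works inside speckles. Neither mitochondrial staining nor successful staining of a speckle marker establishes this, because the target's epitopes may be hidden locally.

Express GFP-SLIRP with its epitopes intact and its mitochondrial targeting signal removed, then stain identically, detecting in far-red. Confirm that diffuse fusion stains, and compare background-subtracted speckle-to-nucleoplasm ratios in both channels. Demote the candidate on staining grounds only if the antibody follows GFP into speckles. If it misses green speckles, or none appear, leave the candidate unresolved. How often antibodies fail this way is unknown.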